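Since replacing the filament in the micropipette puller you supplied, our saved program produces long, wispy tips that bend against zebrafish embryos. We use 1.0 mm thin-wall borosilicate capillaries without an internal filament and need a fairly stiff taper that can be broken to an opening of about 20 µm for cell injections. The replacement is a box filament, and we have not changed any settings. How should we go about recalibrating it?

The new filament is most likely heating the glass more than the old one did, so start with a ramp test using your usual capillaries. First check, with the filament cold, that the glass sits centred in the box without touching, and that the air jet points at its middle. Copy your program, then set heat to the new ramp value. Avoid running the old setting, which could burn the filament out.

On a Sutter-style puller, a reasonable starting point is heat at ramp, pull 30 to 50, velocity 50 to 70, time 150 to 200 and pressure 300 to 500. If tips remain wispy, lower heat in steps of 5, then reduce velocity or pull by 10, then increase cooling. Change one setting at a time, letting the jaws cool between pulls. If the glass needs several cycles to separate, raise velocity slightly.

Aim for a taper of about 5 to 7 mm. Break it back at an angle with fine forceps against a stage micrometer, checking that 20 µm is the inner diameter, and try a few needles on spare embryos.

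If tapers stay long, compare filament widths, because a wider box softens more glass and a narrower one may be needed. Standard-wall glass is a stiffer fallback. Record the final heat relative to ramp to simplify the next replacement.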